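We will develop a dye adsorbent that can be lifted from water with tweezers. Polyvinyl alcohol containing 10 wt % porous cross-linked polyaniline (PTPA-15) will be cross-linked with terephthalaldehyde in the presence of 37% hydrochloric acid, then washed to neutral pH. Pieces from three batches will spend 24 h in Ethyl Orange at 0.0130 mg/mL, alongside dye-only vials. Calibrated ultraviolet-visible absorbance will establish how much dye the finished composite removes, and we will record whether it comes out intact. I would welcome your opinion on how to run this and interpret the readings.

A fall in absorbance relative to the dye-only vials would ordinarily mean that the composite has taken up Ethyl Orange. That is chemically reasonable, since swollen polyvinyl alcohol admits small molecules and the porous, nitrogen-containing filler offers sites for an aromatic anion. Your solution is roughly 37 µM and should give an absorbance near 1 at about 475 nm in a 1 cm cell.

The hydrochloric acid deserves a moment's thought because Ethyl Orange is a pH indicator. Acid seeping from a piece could change the absorbance without removing any dye. However, the solution would have to fall to about pH 5 or below, and you are washing the material to neutrality first. Free hydrochloric acid leaves a small hydrogel piece readily, so a final soak that stays neutral makes this unlikely. Your spectra would also reveal it, because protonation moves the peak towards 510 nm, whereas uptake lowers the band without moving it.

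Use pieces of similar dimensions and known dry mass in equal volumes of dye, ideally three per batch, and agitate them gently beside the controls in capped vials. After 24 h, lift each out with tweezers, note any tearing or shedding, and scan the remaining liquid. Convert absorbance to concentration with standards spanning the readings.

Percentage removal is 100 × (control concentration − sample concentration) / control concentration. Uptake in mg/g is that concentration difference multiplied by the volume and divided by the dry mass. For example, 80% removal from 10 mL by a 50 mg piece is about 2.1 mg/g. Report the mean and spread across the three batches, along with the number of pieces recovered whole.

The straightforward reading holds. Lower absorbance measures dye removed by the finished composite under these conditions, and intact recovery shows that it can be handled as you intend.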